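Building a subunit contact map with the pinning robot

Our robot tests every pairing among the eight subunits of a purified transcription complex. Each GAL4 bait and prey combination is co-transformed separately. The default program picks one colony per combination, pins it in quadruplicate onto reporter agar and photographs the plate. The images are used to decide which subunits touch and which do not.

All four spots descend from one colony, so each pairing is sampled once. True partners can activate reporters in merely 5–20% of co-transformants.

1. Array 50–100 distinct colonies per pairing, because one would usually miss such partners.
2. Give each its own position, since mixtures obscure frequency.
3. Array both empty-vector controls equally deeply to measure background.
4. Score responders over viable colonies, and retransform to confirm any excess, because a reproducible minority counts.
5. Include known contacts to check this behavior locally, as evidence for its generality is slim.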